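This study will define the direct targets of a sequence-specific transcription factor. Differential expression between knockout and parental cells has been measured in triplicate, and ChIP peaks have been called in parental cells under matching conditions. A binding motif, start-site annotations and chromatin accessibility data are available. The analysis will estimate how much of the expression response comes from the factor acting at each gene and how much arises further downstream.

Simple overlap with peaks could understate direct regulation, since occupied sites can go undetected by ChIP. We will proceed in four stages.

First, we will add other high-quality ChIP datasets to recover missed sites, without treating repeated negatives as proof of vacancy.

Second, we will measure recovery of independently mapped sites, comparing start-site distance and accessibility between those detected and those missed. Losses can approach a third and cluster near start sites in yeast, whereas some mammalian factors are missed mainly in closed chromatin. That knowledge covers few factors, which makes our own check necessary.

Third, all responsive promoters will be searched for motifs, including immediately downstream of initiation. Genes with a promoter peak over a motif will be reported as likely direct, those with only a motif as candidates with unconfirmed binding, and those with neither as likely indirect. Diffuse gene-body signal will not count.

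Finally, candidates with proximal motifs will be tested by motif mutation or, where adjacent pyrimidines permit, UV damage footprinting. Untested candidates will never be added to the indirect total.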